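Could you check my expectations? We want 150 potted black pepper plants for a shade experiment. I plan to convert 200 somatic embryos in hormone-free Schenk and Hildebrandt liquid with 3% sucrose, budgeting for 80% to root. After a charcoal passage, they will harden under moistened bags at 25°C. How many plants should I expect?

Dry air is what most people would fear, but your bags take care of that. I'm more concerned that your budget ends at an intermediate stage. Passing an early checkpoint says little about a tougher one, so forecasts built on it run high. Immunologists see this when B cells switch on an early signal normally but never produce the later response.

Your early signal is a root, and the later response is growth in soil. The arithmetic promises 160 plants, but expect only about half that.

In pepper, survival depends largely on the conversion sugar, though nobody has proved why. Sucrose leaves weak taproots, and charcoal doesn't prevent the losses. Glucose gives thick ones, and nearly all survive in a controlled room. Use 30 g/L glucose in place of all the sucrose, for conversion only, and change the liquid after 15 days. At about 30 days, pot thick-rooted plantlets straight into half sand, half soil, and keep them bagged for 15 days.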